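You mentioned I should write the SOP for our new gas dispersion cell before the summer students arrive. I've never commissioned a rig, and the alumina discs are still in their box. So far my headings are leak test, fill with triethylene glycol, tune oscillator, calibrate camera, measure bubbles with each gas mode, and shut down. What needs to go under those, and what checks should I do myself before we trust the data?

Add safety and disc preparation, then revise the draft while running it yourself.

1. For safety, specify eye protection, gloves, venting and pressure relief below the weakest component's rating.
2. Inspect, label, rinse and fully dry the discs, then record dry pressure drop against flow.
3. Leak test the gas line with soap solution at working pressure, keeping soap off the discs.
4. Fill to a marked height with steady gas trickling. Record temperature and keep the glycol covered, since it absorbs water.
5. Tune the oscillator with the cell isolated, using a needle valve as the load and recording frequency and pressure amplitude. Pulses can draw viscous liquid into the pores and shrink later steady bubbles, understating the oscillator's effect.
6. Calibrate against a scale in the liquid, in the bubble plane. Use backlighting and about 100 µs exposure.
7. Measure at least 500 bubbles per condition once pressure and size settle, finishing every steady baseline before any oscillation. Match outlet flows between modes, since oscillators may vent gas.
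8. Shut down by draining before stopping the gas, so the disc doesn't flood. After oscillation, clean and dry the cell and disc, since waiting may not restore the baseline.

Before trusting the data, check that bubbles come from the disc's face rather than its seal, image beads of known size, and repeat one steady condition on three days and on a second disc. Daily agreement within 5 to 10% is a reasonable target. Then run steady, oscillating, then steady again to see whether your cell shows carryover. Keep the two steady results separate, and confirm that cleaning and drying restores the first.

Finally, have a colleague follow the SOP unaided, and rewrite wherever they hesitate.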